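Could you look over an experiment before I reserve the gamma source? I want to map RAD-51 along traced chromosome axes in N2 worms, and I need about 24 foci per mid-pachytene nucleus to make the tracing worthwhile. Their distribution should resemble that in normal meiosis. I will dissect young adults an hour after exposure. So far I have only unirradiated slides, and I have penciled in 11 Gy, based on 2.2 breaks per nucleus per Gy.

That quick calculation would leave you with about half the foci you need. Break yields overpredict induced RAD-51 foci roughly threefold. Expect a gain of only 0.7 per Gy, with totals near 12 at 10 Gy and 25 at 30 Gy. I would proceed as follows.

1. Estimate the dose as (24 − 5) / 0.7, or about 27 Gy. Laboratories have had mixed results, so test this on your own setup.
2. Expose worms to 0, 10, 20, 30 and 45 Gy at 22 to 24 hours after L4, keeping your one-hour recovery.
3. Count foci in deconvolved three-dimensional stacks from six or more gonads per dose, spread over two biological replicates. Leave out heavily stained apoptotic nuclei.
4. Read the dose for 24 foci off your curve, and verify it in another batch.
5. Split each traced axis into thirds, and check that about 80% of foci occupy the outer two.

For your map, try to stay at or below 30 Gy. At 60 Gy or more, that outer bias essentially disappears.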